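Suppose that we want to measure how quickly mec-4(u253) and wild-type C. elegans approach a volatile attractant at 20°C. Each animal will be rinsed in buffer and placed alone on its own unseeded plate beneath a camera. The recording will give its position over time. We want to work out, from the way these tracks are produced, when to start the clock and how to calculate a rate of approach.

The important detail is that each plate carries one worm. In population assays, washed mec-4(u253) animals clump for about 15 minutes, which motivates giving all strains that long to separate before odor is added. We can see whether that reasoning carries over by dividing up an animal's journey.

Let odor be applied at time zero. Write the arrival time as T = C + M, where C is time spent held in a clump and M is all the remaining time needed to reach the spot. This division assumes that a clumped animal makes no progress toward the source.

On a crowded plate, C can be positive. Whether it lowers an endpoint score depends on a further, unproven step, such as the gradient fading enough to keep late starters from arriving. A dispersal period aims to let C run out before time zero.

A solitary animal has no companions to clump with. Thus C = 0 and T = M for either genotype, whatever the truth of those assumptions. The ordinary tracking procedure follows.

1. Place the rinsed animal at a fixed distance from the intended odor spot, and remove the liquid around it.
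2. Apply the diluted attractant at once, with an equal volume of solvent on the opposite side, and begin recording.
3. Measure the distance d(t) from the animal to the source in each frame.
4. Stop when it enters a predefined target zone or reaches a time limit shared by all animals. Call the elapsed time τ.
5. Calculate the mean approach rate as v = [d(0) − d(τ)] / τ. A positive value means net movement toward the odor. Keep animals that never arrive, since dropping them would favor the fastest.
6. Repeat with solvent on both sides to reveal directional bias, and compare genotypes with each worm as one replicate.

There is no clumping time to remove from τ, so present the odorant immediately and start the clock with it.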